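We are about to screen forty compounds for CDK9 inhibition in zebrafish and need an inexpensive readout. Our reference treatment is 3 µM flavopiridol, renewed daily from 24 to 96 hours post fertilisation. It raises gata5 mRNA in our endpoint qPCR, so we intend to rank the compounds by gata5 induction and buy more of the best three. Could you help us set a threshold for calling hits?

The usual approach sets the threshold from the reference drug's endpoint response, but yours may reflect adaptation. By 96 hours, polymerase II Ser2 phosphorylation can recover despite renewed flavopiridol, while Cdk9 builds up and the related gene gata4 passes from reduced to elevated. You could end up rewarding compounds whose effect fades.

Validate the readout first. Sample reference-treated and vehicle siblings two and six hours after dosing, then daily until harvest. Measure gata5 and blot for phospho-Ser2, Cdk9 and a loading control, adding total polymerase II if possible. Express normalised phospho-Ser2 as treated divided by age-matched vehicle.

Move the screen to the earliest time when that value is well below one, and set the threshold from the gata5 response there, even if it is a decrease. If gata5 has not moved, rank by phospho-Ser2 instead.

Before purchasing, repeat both measurements early and late for your leading compounds. RNA alone cannot show how long they work, since some CDK inhibitors allow transcript rebound within a day in human cancer cells despite low phosphorylation. The fish evidence covers only one flavopiridol dose, so each compound needs its own timing check.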